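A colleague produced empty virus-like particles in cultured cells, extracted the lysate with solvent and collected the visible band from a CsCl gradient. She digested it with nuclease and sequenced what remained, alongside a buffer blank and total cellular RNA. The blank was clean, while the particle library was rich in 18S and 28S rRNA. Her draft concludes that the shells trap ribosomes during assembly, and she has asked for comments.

Neither control consists of capsid-free cells taken through the purification. Cellular RNA can survive extraction, band beside shells and resist nuclease, plausibly within protective complexes. With nearly empty particles, it can dominate the library. A buffer blank misses this material, and total RNA does not show what survives. She should withhold the ribosome claim and do the following.

1. Process equal numbers of producing and mock-treated cells together, ideally in three independent preparations.
2. Align the tubes and collect the mock at every particle band's position, even where nothing shows. This matters most, because background changes with density.
3. Dialyze, digest, extract and sequence identically. Record yields, since autoscaled traces exaggerate tiny amounts.
4. Compare particle with mock in edgeR. Enrichment is roughly the ratio of their counts per million (CPM). Begin with CPM above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean particle log2 CPM above 0.5. Tighten these if comparisons among mocks produce hits.
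5. Measure rRNA and candidates by RT-qPCR on equal fraction volumes, because matching proportions can hide different amounts.
6. Sequence total RNA from both cultures to see whether abundance or induction explains the candidates.
7. Inspect both fractions by electron microscopy for cellular complexes, and score at least 100 particles per preparation as full, empty or indeterminate. Reband and remeasure RNA per unit of capsid protein. A steep drop suggests carryover.
8. Open the shells and test whether candidates become nuclease-sensitive. Treat the mock likewise, since disruption may also open cellular complexes.

If rRNA is unenriched, she should call it indistinguishable from background, which leaves nonselective capture possible. Evidence for this background is narrow and its carrier is unidentified, so her own mocks must establish how much her system has.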